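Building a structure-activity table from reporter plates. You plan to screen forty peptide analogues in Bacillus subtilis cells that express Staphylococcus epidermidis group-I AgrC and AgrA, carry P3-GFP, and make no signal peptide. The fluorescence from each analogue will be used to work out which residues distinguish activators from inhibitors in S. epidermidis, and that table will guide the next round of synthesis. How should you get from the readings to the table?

Secure the labels before comparing residues. Added alone, some native inhibitors activate this receiver and most look inactive, so those readings would credit the wrong residues. First measure the response window with uninduced cells, induced cells, and induced cells plus cognate AIP-I. Then run every analogue alone and at 1 µM against 200 nM AIP-I, in tryptic soy broth with 0.01% xylose, reading at 24 hours. Enter anything that lowers the AIP-I response as a candidate inhibitor, even if it activates alone. Confirm the decisive analogues in an S. epidermidis reporter before ordering more.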